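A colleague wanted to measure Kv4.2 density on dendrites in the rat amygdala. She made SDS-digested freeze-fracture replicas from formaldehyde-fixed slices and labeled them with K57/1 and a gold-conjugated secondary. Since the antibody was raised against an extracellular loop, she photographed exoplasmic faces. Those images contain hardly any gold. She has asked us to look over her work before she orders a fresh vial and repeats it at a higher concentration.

She should put the existing grids back in the microscope and examine the protoplasmic faces (P-faces). Extracellular epitopes normally label the exoplasmic face (E-face), so her choice was understandable. In fixed rodent brain, however, K57/1 labels the P-face, and an E-face survey can miss essentially all of its signal. Her images give no reason yet to blame the vial.

I recommend the following sequence.

1. Take the P-face as the working expectation, since an antibody's behavior in similar tissue is a better guide than its immunogen. Photograph and score both faces.
2. Label parallel replicas with an antibody against the intracellular C-terminus of Kv4.2. Compare the face labeled and the distribution over somata, dendrites and spines.
3. Cross-check in sections, whose weaknesses differ from those of replicas. Fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw so that antibody can enter cells. Score immunogold on both sides of cleanly cross-cut membranes, or use peroxidase to identify the labeled compartment.
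4. Process wild-type and Kv4.2 knockout mouse tissue identically, ideally identifying the relevant cells with an independent marker. Accept P-face gold if it is lost in the knockout and agrees with the C-terminal pattern.
5. Calculate density on the validated face. If she later adds an antibody that labels the opposite face, she will need matched complementary replicas.

Her figure should show the predicted epitope and the observed gold separately. The discrepancy is unexplained and rests on limited, qualitative evidence for this one antibody, which is why her own controls matter. Even a clean knockout shows only that the signal depends on Kv4.2. It does not identify the bound epitope or justify redrawing the channel's native topology.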